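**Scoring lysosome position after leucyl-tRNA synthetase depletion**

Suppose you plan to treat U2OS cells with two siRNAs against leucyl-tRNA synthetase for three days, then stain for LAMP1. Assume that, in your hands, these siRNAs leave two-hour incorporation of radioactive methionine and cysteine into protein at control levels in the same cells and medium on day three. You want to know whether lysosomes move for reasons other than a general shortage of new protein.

Normal incorporation under exactly your assay conditions is the deciding detail, because it measures global synthesis directly. Concern arises when the only evidence is normal phospho-eIF2α and REDD1, which miss a synthesis loss of about 70% after three days of glutaminyl-tRNA synthetase knockdown in this line. A loss like that calls for comparison with a translation inhibitor. Here you have no deficit to match.

1. **Keep the siRNAs, doses, medium and timing unchanged.** Your synthesis result applies to those conditions.

2. **Confirm depletion in sister wells.** A failed transfection could otherwise pass for an absent phenotype.

3. **Fix and stain alongside non-targeting controls.** Handle all wells alike, since nutrient supply affects lysosome position.

4. **Score distance from the nucleus blind, across independent transfections.** This limits selection bias and captures variation between experiments.

5. **Require both siRNAs to agree.** Agreement makes an off-target effect less likely.

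Present the incorporation data beside the images, and interpret any consistent shift as occurring with global synthesis intact. Proceed without an inhibitor comparison.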